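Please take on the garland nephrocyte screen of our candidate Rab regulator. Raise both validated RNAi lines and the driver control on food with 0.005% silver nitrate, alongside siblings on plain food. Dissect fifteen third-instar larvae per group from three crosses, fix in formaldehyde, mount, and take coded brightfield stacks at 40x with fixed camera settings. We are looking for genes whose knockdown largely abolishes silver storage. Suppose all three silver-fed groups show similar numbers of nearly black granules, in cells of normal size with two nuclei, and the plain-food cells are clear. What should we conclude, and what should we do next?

Nearly black granules in both knockdowns would mean that these nephrocytes still take up and store plenty of silver. My main hesitation is that the larvae feed on it for days, while granule darkness has a ceiling. Cells working at half the normal rate could fill their storage compartments by third instar and look just like controls. A lower dose or a short pulse might separate them, so I could not call their uptake rate normal.

However, we are screening for knockdowns that largely abolish storage. A cell with that defect should have few or pale granules even after prolonged feeding. Long exposure makes this a demanding test, which suits our purpose, and finding a modest delay with a dose series would not turn this candidate into the kind of hit we want.

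Could the darkness be something other than stored silver? Natural pigment or a fixation deposit should also appear in the plain-food siblings, and those cells are clear. Normal size and two nuclei argue against my mistaking grossly damaged cells for functioning ones. Coded stacks at fixed settings, with fifteen larvae per group from three crosses, make it unlikely that I would overlook a near-total loss. Residual protein remains possible, because a little of a Rab regulator may be enough, as does cover from a related regulator. Still, two validated lines agreeing is reasonable evidence for a screen, provided my conclusion concerns the knockdown and makes no claim that the gene is dispensable.

I would score this candidate as negative, recording that neither RNAi line substantially abolished silver storage under continuous feeding at 0.005%, and that subtler effects on uptake were not assessed. I am fairly confident in that reading, and would move on to the next candidate with the same protocol.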